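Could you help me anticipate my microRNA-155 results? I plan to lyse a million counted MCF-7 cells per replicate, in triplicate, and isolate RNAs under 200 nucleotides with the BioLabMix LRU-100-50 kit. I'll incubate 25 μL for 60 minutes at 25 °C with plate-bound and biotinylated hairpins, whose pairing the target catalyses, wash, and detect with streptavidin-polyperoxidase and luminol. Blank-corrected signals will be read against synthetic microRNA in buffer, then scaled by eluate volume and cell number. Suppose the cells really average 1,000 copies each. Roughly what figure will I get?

Your standards go straight into buffer, whereas the cellular microRNA must first survive lysis, binding, washing and elution. Scaling by eluate volume and cell number therefore gives the copies recovered per cell, and nothing in the calculation restores what was lost.

A million cells at 1,000 copies each contain 10⁹ molecules, or about 1.7 fmol. In a 50 μL eluate, for example, that would be about 33 pM at full recovery, which should be measurable with this kind of amplified assay. But a 23-nucleotide RNA can bind or elute incompletely, and separating it from longer RNA offers another opportunity for loss. Losing tens of percent or more is entirely plausible, and it carries directly into your answer: 60% recovery gives 600 copies per cell, and 25% gives 250. Triplicates won't expose this, because all three share the bias.

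So expect a figure below 1,000, probably a few hundred copies per cell. That is a rough estimate, since the kit's recovery from your lysate has to be measured.

To do that, add a known amount of synthetic microRNA-155, around 2 to 5 fmol, to a parallel lysate once the lysis reagent has inactivated RNases. Add the same amount to another preparation after elution, and keep a third unspiked. Subtract the unspiked value from both, then divide the pre-extraction increase by the post-extraction increase to obtain recovery. Divide your apparent copies per cell by that fraction.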